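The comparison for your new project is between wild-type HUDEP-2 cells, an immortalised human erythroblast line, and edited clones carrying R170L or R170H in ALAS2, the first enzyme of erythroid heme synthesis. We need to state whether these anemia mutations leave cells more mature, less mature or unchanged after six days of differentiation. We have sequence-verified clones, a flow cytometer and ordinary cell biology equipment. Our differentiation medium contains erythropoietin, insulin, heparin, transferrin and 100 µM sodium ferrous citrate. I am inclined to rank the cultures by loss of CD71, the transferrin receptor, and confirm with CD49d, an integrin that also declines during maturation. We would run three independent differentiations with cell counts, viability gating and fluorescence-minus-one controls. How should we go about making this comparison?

CD71 normally falls as erythroblasts mature, but it also responds directly to the pathway you have mutated. Iron regulatory proteins stabilise its messenger RNA when cytosolic iron is scarce and let it decay when iron is plentiful. Impaired ALAS2 means less protoporphyrin to accept iron, while your medium supplies both transferrin and 100 µM ferrous citrate. Unused iron could therefore lower CD71 and make an immature mutant look advanced. Alternatively, trapping of iron in mitochondria and low heme could keep those regulators active and raise it. I am unsure of the direction, but confident that CD71 risks misranking these cultures.

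Would CD49d rescue the comparison? It lacks that direct link to iron, which helps, but it falls mainly late in maturation and may separate day-six cultures poorly. If the markers disagreed, you could not tell which to believe, and agreement would still assume that heme-deficient cells remodel their surface on schedule. Pellet colour or benzidine staining cannot arbitrate, because both depend on heme. Cell size, nuclear shrinkage and chromatin condensation define the stages much more directly, and need only a stained slide.

Selective death could also make the survivors look more or less mature, but your counts and viability measurements should expose substantial losses. Gating error and run-to-run variation are reasonably covered by the fluorescence-minus-one controls and three differentiations, although repetition would simply reproduce any bias in CD71.

Make morphology your primary comparison. Prepare May-Grünwald-Giemsa-stained cytospins or smears at days zero and six, and classify a few hundred cells per culture from proerythroblast to orthochromatic stage. Score the slides blind, and rely on nuclear features and size, since poor hemoglobinisation alters cytoplasmic colour. Call each mutant more mature, less mature or unchanged from its stage distribution across the three differentiations, with CD49d as supporting evidence and CD71 left out of the ranking.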